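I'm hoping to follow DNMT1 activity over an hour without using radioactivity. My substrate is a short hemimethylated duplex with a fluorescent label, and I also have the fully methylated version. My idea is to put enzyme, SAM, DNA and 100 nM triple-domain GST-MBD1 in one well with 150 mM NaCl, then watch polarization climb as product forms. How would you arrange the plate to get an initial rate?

Use stopped time points, because catalysis and detection need different buffers. Your MBD1 fusion barely distinguishes the two duplexes at 150 mM NaCl, probably because nonspecific charge interactions dominate. Start detection at 400 mM NaCl and 1.5 µM fusion. Salt inhibits DNMT1, so it must go in afterwards.

First check those conditions, since reports from other labs are inconsistent and competitor DNA is an untried substitute. Titrate each duplex to several micromolar fusion across 150 to at least 400 mM NaCl. Choose salt that widely separates the dissociation constants while product still nearly saturates, and set fusion near their geometric mean.

Next, run reactions with 30 nM DNA and no NaCl. At each time point, mix an aliquot with an equal volume of 3 µM fusion in 800 mM NaCl. Aim for final concentrations of 20 mM HEPES, pH 7.4, and 0.5 mM each of EDTA and DTT. This halts methylation and dislodges DNMT1, which itself raises polarization.

Read after 10–15 minutes beside 0–100% product standards. Confirm linearity, convert readings to product, and fit the early slope.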